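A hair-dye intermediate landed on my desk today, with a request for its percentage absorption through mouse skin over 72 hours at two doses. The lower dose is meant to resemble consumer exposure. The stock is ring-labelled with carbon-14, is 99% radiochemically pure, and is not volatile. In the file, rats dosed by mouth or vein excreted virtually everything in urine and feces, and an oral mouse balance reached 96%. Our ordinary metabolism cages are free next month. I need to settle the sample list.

Adding up recovered label works only if I cover every exit, and ordinary cages leave out the breath. Low volatility says nothing about metabolism to CO₂, and a ring label is no guarantee against it. The rat results describe rats. I am tempted to treat the oral mouse gap of 4% as a ceiling, but a small skin dose could lose much more, perhaps a quarter of what is absorbed. The evidence for that size is slim and the cause is unsettled, so I have to measure it.

I will therefore trap air in both groups, above all the low one. Only negligible exhalation in a matching 72-hour pilot would let me stop.

Each mouse gets its own sealed, flow-through glass chamber that separates urine from feces, plus a cover to stop it grooming the site. The outgoing air will bubble through two isopropanol traps for organics and then two 1 N sodium hydroxide traps for CO₂, all on ice. I will change them at 4, 8, 12, 24 and 48 hours and collect the last set at 72. Each gets counted alone, and breakthrough into the second of a pair means changing more often.

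My absorbed total is urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. Washed site skin goes on its own line as potentially absorbable.

With skin, washes and covers included, I want 90–110% back. I must also compare the gap with uptake, since 8% missing would matter greatly if only 15% were absorbed.

To trust the trap counts, I will run a dosed chamber without a mouse for evaporation, precipitate the alkali's label as barium carbonate, and see whether the trapped percentage exceeds the 1% impurity.

Should any untrapped dermal runs turn up with incomplete recovery, I will quote them as lower bounds that may be well short. I will neither adjust them from oral data nor assign their whole gap to CO₂.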